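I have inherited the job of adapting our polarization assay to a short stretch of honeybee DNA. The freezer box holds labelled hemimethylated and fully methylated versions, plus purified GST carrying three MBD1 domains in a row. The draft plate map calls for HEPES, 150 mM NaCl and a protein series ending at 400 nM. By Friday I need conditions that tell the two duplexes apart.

Three domains at only 150 mM NaCl worries me. I expect strong binding with essentially no methylation preference, probably through nonspecific electrostatic attraction. I will start at 400 mM NaCl and 1.5 µM protein. Since this has not held uniformly across labs, I will check both duplexes from 150 to at least 400 mM salt. Salt weakens binding, so my protein series must reach several micromolar. I will choose well-separated dissociation constants with the fully methylated probe still nearly saturable, then use protein near their geometric mean.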